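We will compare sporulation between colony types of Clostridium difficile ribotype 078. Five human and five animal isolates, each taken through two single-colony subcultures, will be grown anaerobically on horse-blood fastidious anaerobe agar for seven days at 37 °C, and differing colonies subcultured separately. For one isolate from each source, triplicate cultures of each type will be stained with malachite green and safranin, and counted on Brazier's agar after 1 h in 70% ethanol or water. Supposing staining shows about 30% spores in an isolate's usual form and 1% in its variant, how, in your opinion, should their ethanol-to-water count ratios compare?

I start with what each readout detects. Staining counts spores among all visible cells, alive or dead, whereas the plating ratio compares germinating spores with everything still able to form a colony. If the variant made no spores, its ethanol plates would be essentially blank.

Could vegetative death hide the difference? Ageing and oxygen both remove vegetative cells from the water count. Assuming good spore recovery, full vegetative survival gives ratios of 0.30 and 0.01, while 10% survival gives roughly 0.8 and 0.09. Survival must fall to around 1% or less before both approach one. That could happen with week-old or aerated material, but the seven-day incubation described precedes subculture, and the counted cultures need not be that old.

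I also wonder whether the variant could be a passenger strain. Two single-colony purifications make that unlikely, and its origin would not change how its spores respond to ethanol.

I therefore expect a clearly lower ratio for the variant, nominally about 0.01 against 0.3, although vegetative death will probably narrow that thirtyfold gap. I would harvest both types at the same age, while vegetative cells remain viable, and keep the water controls anaerobic.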